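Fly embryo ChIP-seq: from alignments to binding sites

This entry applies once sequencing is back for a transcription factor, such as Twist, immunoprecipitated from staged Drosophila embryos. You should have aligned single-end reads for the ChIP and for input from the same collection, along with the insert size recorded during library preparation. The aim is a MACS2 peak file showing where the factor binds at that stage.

1. Set `--nomodel --extsize` to the recorded insert size. An automatic estimate that is too short can inflate the number of calls.
2. Run at `-q 0.05` with the input, then without it, altering nothing else. Input supplies the local background, so poorly covered stretches can make noise look significant.
3. Apply the fly blacklist, then count and intersect the lists. Several times more peaks with input is a warning sign.
4. Repeat at `-q 0.01`, because a steep drop exposes borderline calls.
5. Evaluate shared and unique peaks as separate sets, measuring summit coverage against ChIP flanks and motif frequency against matched random regions. Spend most of your effort here, since pooled checks let strong enhancers conceal poor calls.
6. Keep the input if it mainly clears artifacts or reveals distinct, motif-rich peaks. If it mainly adds featureless ones, adopt the no-control file and remove sites mirrored by input pileups. The evidence behind this precaution comes from liver and does not justify dropping input routinely.
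7. Check known target enhancers and log every count, so that others can review your choice.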